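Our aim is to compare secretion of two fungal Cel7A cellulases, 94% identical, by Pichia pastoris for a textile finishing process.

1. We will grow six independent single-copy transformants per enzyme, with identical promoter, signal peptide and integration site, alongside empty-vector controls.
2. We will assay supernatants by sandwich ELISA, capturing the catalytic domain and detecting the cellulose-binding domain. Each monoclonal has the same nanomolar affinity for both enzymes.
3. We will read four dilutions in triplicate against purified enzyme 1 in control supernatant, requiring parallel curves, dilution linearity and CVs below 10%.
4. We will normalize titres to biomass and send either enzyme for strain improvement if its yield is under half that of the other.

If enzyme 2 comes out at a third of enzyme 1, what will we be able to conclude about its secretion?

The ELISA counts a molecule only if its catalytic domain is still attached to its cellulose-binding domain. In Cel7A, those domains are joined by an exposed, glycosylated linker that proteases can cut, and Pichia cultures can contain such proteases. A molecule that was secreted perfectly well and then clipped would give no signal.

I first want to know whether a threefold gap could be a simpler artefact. Nowhere in the plan does a known amount of enzyme 2 go through the assay. Its titre is borrowed from the curve for enzyme 1, and matching affinities do not guarantee that this is valid. Once the catalytic domain is held by one antibody, the second epitope might be less available in one enzyme than in the other. A constant loss of signal from that cause would pass every check on parallelism, linearity and precision, and would recur in all six transformants.

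All I could conclude is that enzyme 2 reads lower in this sandwich. Its secretion might be just as good.

I would compare the supernatants without antibodies, by deglycosylating them, loading by biomass and measuring the Cel7A bands on a stained gel within its linear range. The empty-vector lanes will identify host proteins, and a shorter core band would expose clipping on the same gel. Similar amounts would mean that enzyme 2 needs no improvement in secretion. I would send it on only if its intact and clipped forms together remain under half of enzyme 1.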